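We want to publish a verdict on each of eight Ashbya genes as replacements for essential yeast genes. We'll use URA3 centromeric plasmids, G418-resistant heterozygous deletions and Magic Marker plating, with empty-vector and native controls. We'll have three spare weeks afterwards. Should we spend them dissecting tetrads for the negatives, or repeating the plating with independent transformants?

Your negative verdicts would rest on seeing no difference from background. Repeating such a measurement catches accidents, but an effect too faint for the method is likely to stay faint each time.

An Ashbya gene that rescues weakly could therefore fail twice and be published as inactive. Plating can miss perhaps a third of true complementation, native genes included, probably partly because unrelated colonies obscure it. Other groups' experience is mixed, so test your own negatives.

Spend the weeks dissecting all of them, with both controls. Grow twenty tetrads apiece nonselectively for about a week, adding more until you reach some fifteen plasmid-bearing wild-type spores. Recurring small or third survivors establish rescue if they grow on G418 and uracil-free medium but not on 5-FOA. Publish a negative only when there are none and the controls behave.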